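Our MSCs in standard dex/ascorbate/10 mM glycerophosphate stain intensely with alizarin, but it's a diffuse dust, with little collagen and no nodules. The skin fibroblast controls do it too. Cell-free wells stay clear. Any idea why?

This is most likely dystrophic calcium phosphate precipitation. Cellular alkaline phosphatase cleaves 10 mM glycerophosphate, and the excess phosphate precipitates on cells and debris. That explains why fibroblasts stain and cell-free wells don't.

Try replacing it with 3 mM sodium phosphate, pH 7.4, which makes the dose independent of enzyme activity. This may not suit every culture, so compare it with 2, 5 and 10 mM glycerophosphate on both cell types. Keep whichever gives MSC nodules with clear fibroblasts, allowing up to four weeks.

The poor collagen suggests spent ascorbate, which oxidizes within hours in medium. Use fresh ascorbate-2-phosphate at 50 to 200 µM, and add the phosphate source from day 7, once matrix has formed.

If dust persists, check for dying cells with a live/dead stain, keep the medium from turning alkaline, and replace the phosphate stock. Confirm differentiation with picrosirius red and bone sialoprotein expression, since alizarin only shows calcium. Also assay calcium and phosphate in acid extracts of Tris-saline-washed layers. A molar ratio well below bone's 1.63 suggests precipitation.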